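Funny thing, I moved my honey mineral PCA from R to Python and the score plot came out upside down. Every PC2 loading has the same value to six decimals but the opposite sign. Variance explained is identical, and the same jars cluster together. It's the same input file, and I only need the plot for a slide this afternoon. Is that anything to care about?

No, nothing is wrong. The sign of a principal component is arbitrary, so R and Python can return the same axis pointing in opposite directions. Matching loading magnitudes, variance explained and clusters tell you it's the same result, and either plot is fine for your slide.

If you'd like it to match the R version, multiply both the PC2 scores and the PC2 loadings by -1 before plotting. With scikit-learn, that's `scores[:, 1] *= -1` and `pca.components_[1] *= -1`, using your own variable names. Flipping both keeps the jars lined up with the right minerals.

If you leave it as it is, just check that any reused wording, such as "high on PC2", still matches the picture.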